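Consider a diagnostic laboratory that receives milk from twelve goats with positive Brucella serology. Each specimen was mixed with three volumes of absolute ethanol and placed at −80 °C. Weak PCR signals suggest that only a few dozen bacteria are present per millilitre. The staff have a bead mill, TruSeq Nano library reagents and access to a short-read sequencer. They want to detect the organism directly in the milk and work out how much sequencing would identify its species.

Reads sample DNA roughly in proportion to its mass. With target mass T, host mass H and other DNA O, the target share is T/(T + H + O). A goat cell holds over a thousand times as much DNA as a bacterium, so total extraction spends nearly every read on H.

Now lyse host cells selectively and digest the exposed DNA. If fractions t, h and o survive, the share becomes tT/(tT + hH + oO). While host DNA dominates, the gain is approximately t/h.

Ethanol damage may lower t, which makes it tempting to skip depletion. Yet enrichment only requires t to be well above h, and that can still hold in preserved milk. Depletion is therefore the starting choice, and it must precede bacterial lysis.

1. Thaw and mix 4 mL, equivalent to 1 mL of milk.
2. Pellet at 16,000 × g, remove the liquid thoroughly, and resuspend in 200 µL of PBS.
3. Perform HostZERO depletion, bead beat for 3 minutes at 50 Hz in a precooled mill, and purify.
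4. Use a fixed 50 µL library input if DNA is below 2 ng/µL.
5. Assign reads with Kraken2 and verify target hits with BLAST.

The value of t is unknown, and evidence for ethanol tolerance is thin. Pilot depleted and undepleted splits, including unspiked milk and milk spiked before preservation. Keep depletion if the target share rises clearly above background. Reagents contribute DNA too, so sequence each kit's blank before believing gains in families such as Pseudomonadaceae.

Finally, expected target reads equal pilot reads per million times depth in millions. Brucella needs roughly 1,000 reads for species and 4,000 for a strain or close relative. If your pilot gave 25 per million, you would need 40 million or 160 million reads, respectively. Map the target reads to candidate genomes and choose the one with the fewest SNPs per covered base.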